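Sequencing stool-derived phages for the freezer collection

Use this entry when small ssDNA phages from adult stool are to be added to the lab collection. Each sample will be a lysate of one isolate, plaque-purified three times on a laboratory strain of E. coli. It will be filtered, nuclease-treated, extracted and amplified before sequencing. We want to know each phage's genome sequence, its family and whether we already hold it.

Amplified reads need an independent check when they are used to estimate proportions in a mixed stool virome. There, Microviridae can make up some 90% of reads after either multiple displacement amplification (MDA) or sequence-independent single-primer amplification. The paired evidence is sparse and inconsistent across labs, so community projects should check their own extracts by qPCR before and after amplification.

Here each tube holds one purified phage. There are no community proportions to distort, so the routine workflow applies.

1. Clear the lysate by centrifugation and filter it at 0.45 µm. This removes host cells that would otherwise take up reads.
2. Treat with nucleases, then inactivate them. Capsids protect the phage genome while free host nucleic acid is digested.
3. Extract with a kit that retains ssDNA, and include a blank. The blank reveals reagent contamination and carryover between isolates.
4. Amplify by MDA according to the kit instructions. Its phi29 polymerase favors small circular ssDNA, which is useful here, and yields double-stranded product for library preparation.
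5. Sequence, remove host reads and assemble. Subsample very deep data, because excessive coverage can fragment an assembly.
6. Map the reads back and trim any duplicated ends. Reads spanning the join support a complete circle. If a second phage assembles at substantial depth, repeat the plaque purification.
7. Compare the consensus with reference genomes and our existing stocks. Rotate circular genomes to a common starting point so that identical isolates align properly.

A library made up almost entirely of one phage is the expected result. Accept the genome and register the isolate once the circle is closed and the blank is clean.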